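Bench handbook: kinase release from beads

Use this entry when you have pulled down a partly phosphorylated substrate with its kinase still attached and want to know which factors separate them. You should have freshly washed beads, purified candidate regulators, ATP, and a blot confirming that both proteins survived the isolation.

1. Transfer the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Magnesium supports nucleotide binding.
2. Preincubate half with 10 µM ADP and leave half unloaded. This step matters most. Washing can strip the ADP left by catalysis, so ATP bypasses the slow exchange that regulators may control, and they appear dispensable.
3. Increase the loading time until ATP-only release levels off, then avoid nucleotide-free washes. They could empty the pocket again.
4. Add buffer, 100 µM ATP, regulators, or ATP with regulators. Match the ADP-to-ATP ratio across loaded tubes, because competition alone can slow release.
5. Collect samples over 15 minutes at 16 °C. Longer, warmer incubations can change which additions seem necessary.
6. Divide the kinase signal by the substrate signal, then by the starting ratio. This corrects for bead loss.
7. Check whether loading reduces ATP-driven release and regulators rescue it, because the procedure has support from only one complex. If loading has no effect, consider absent partners, membranes or phosphatases.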